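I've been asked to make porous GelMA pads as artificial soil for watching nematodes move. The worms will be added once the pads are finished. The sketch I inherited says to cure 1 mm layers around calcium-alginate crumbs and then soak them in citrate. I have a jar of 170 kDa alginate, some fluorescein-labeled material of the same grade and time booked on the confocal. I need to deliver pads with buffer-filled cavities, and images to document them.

I must cut down the alginate's chain length before making any crumbs. That means three days of stirring at 80 °C, at 20 mg/mL in a covered flask, with a target of around 16 kDa. Then I'll dialyze against water, choosing 3.5 kDa tubing to keep the short chains, and freeze-dry.

If I followed the sketch, citrate would take the calcium, but the long polymer would probably be unable to thread through the GelMA. My cavities could still hold alginate days later, and I would be calling it buffer.

With no worms present yet, I can afford the full 48-hour soak at 37 °C in 55 mM citrate in phosphate-buffered saline, followed by a good rinse.

Reports from other labs don't all agree, and my pads are wider than the little discs this is meant for. I'll therefore heat some labeled stock too, leave some untreated, and photograph the middle of both kinds of pad before and after soaking. Lingering brightness means more soaking and a chain-size check. Darkness would support clearance without ruling out traces.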